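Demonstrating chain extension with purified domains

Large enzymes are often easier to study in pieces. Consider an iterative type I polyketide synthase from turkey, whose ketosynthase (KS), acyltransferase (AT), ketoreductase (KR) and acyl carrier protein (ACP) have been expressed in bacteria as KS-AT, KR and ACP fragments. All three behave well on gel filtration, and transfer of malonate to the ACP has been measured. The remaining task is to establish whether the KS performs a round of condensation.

Most workers would simply recombine the turkey fragments. This risks a complete false negative, because a carrier that the AT loads readily may be unproductive with the KS once cut free. Changing its boundaries, the temperature or the substrate levels may leave the result blank.

The essential precaution is to include *E. coli* holo-ACP in the very first experiment. Such type II carriers evolved to find separate partners, which may explain why one can succeed. The explanation is unproven, and the rescue is known from only one avian enzyme. Many excised ACPs work, so test both as follows.

1. Establish each carrier's holo content by mass spectrometry, and use equal holo amounts.
2. Demonstrate KS priming and carrier loading, with an AT-free control for self-malonylation. Where needed, make acetyl-ACP and malonyl-ACP by treating apo-ACP with Sfp transferase and the appropriate acyl-CoA.
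3. Prepare 50 mM phosphate (pH 7.5) containing 1 mM DTT and 10% glycerol. For each carrier, assemble 50 µL with 100 µM ACP, 5 µM KS-AT, 5 µM KR, 4 mM NADPH and 50 µM each of acetyl-CoA and malonyl-CoA.
4. Leave the tubes at room temperature for three hours.
5. Heat with 0.35 M KOH for 20 minutes at 65 °C. Acidify, extract into ethyl acetate, dry and silylate. Identify 3-hydroxybutyrate by GC-MS using a standard.
6. Check that cerulenin or KS omission suppresses the peak. Use a KS cysteine-to-alanine mutant to expose contaminating host activity.

A peak obtained only with bacterial ACP clears the KS and points to the detached carrier. It demonstrates one condensation and leaves the natural rate and product open.

Failure with both carriers permits no verdict. Confirm that the KR reduces both acetoacetyl-ACPs, and consider leaving the ACP tethered. Try the undivided synthase too, since fragmentation can also impair the KS.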